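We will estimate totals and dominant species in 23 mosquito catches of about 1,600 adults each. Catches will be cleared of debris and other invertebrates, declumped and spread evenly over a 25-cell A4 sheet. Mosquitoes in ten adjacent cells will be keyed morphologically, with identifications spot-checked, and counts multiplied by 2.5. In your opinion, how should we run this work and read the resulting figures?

Grid subsampling works best on discrete, similarly sized objects that mix freely, such as seeds or cleaned small invertebrates. It relies on each individual having about the same chance of landing in the counted area. Adult mosquitoes can tangle by their legs and wings, but removing debris and other animals and then declumping largely gives them the necessary properties. Ten of 25 equal cells is 40%, so the multiplier is right, and about 640 specimens will be keyed per catch.

The main risk is that adjacent cells share a local excess, such as the remains of a central heap. A 20% error in the total would require the block to hold 48% or 32% of the catch, making its density roughly 40% higher or 30% lower than the rest. That should be visible on a deliberately even spread. Smaller gradients may remain, but sorting by species strong enough to displace a clear dominant is unlikely among such similar insects.

The other limit is rarity. A species represented by one specimen will be missed 60% of the time, and one with five specimens about 8% of the time. This affects species lists but hardly touches totals or dominance.

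The work can therefore proceed as planned. Mix each catch gently, spread it to the edges, choose the block's position at random, and assign boundary specimens by the position of the head. Keep damaged, unidentifiable mosquitoes in the total. Random placement alone gives a rough 95% margin of 100 on a total of 1,600, or 6%, so about 10% is a sensible working allowance with residual unevenness. Shares of common species should be good to roughly three percentage points. Leading species within about six points of each other are best reported as co-dominant, and unrecorded species as not detected in the subsample.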